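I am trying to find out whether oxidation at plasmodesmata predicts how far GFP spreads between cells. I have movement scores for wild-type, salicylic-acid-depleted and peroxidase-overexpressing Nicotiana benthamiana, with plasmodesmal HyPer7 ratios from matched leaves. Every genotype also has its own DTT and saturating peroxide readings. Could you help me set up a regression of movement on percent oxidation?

Your percentages arise from 100 × (R − Rmin)/(Rmax − Rmin), so each inherits any error in its floor. In backgrounds like your two altered ones, DTT can oxidise HyPer7, understating their oxidation and potentially creating or reversing your slope. Evidence is limited, so first compare DTT with mock at three minutes in each genotype. Wherever the ratio fails to fall, use plasmodesmata-targeted ascorbate peroxidase without DTT, verified against a control lacking it. Failing that, apply labelled wild-type endpoints throughout if maxima agree, or use ratios relative to wild-type mock. Then regress, confirming the trend with raw ratios.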